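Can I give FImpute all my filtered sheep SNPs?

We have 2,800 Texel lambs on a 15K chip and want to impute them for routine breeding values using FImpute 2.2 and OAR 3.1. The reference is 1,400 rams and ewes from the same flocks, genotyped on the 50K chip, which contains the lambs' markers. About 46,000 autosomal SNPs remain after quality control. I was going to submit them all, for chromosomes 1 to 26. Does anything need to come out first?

You can submit them all. Cutting out regions becomes relevant when imputing to whole-genome sequence, where a few megabases can hold a huge excess of sequence variants with very few array markers to distinguish the haplotypes. Such a block can bring down a chromosome in FImpute. Your reference is a 50K chip, so that mass of variants is absent from your files and the ordinary workflow applies.

1. Confirm that both chips use the same map positions and allele coding. Resolve duplicated positions and strand disagreements, and leave out any lamb marker that failed quality control in the reference.

2. Check sample call rates and duplicate identities if you haven't already. Compare lambs with their recorded parents for opposing homozygotes, and correct the pedigree where they conflict, since FImpute makes use of family information.

3. Build the map with each SNP's name, chromosome, position and index on each chip. Code genotypes as 0, 1 or 2, with 5 for missing, and give every animal the right chip number.

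4. Run all 26 autosomes with the pedigree and the full filtered marker set. Read the report, and confirm that the expected numbers of animals and SNPs came back.

5. Estimate accuracy in the normal way. Divide the reference animals into five groups, reduce one group at a time to the 15K markers, and impute it from the remainder. Correlate imputed and observed genotypes at the masked SNPs only. Pay most attention to younger animals, whose relationship to the reference best resembles that of your lambs.

6. Look into any animals with poor results, as these often have few genotyped relatives or a sample mix-up. Then build the genomic relationship matrix and calculate breeding values as planned.

With a reference of this size from the same flocks, going from 15K to 50K should work well.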